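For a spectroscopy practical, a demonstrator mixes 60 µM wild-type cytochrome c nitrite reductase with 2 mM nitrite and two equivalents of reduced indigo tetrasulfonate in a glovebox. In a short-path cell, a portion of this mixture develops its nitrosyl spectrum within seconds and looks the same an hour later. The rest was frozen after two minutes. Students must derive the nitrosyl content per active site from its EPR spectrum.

Integrate the spectrum twice and compare it with a Cu-EDTA standard, both recorded near 100 K without saturation. The reasoning runs as follows.

Each ferrous nitrosyl carries one unpaired electron, and the other hemes relax too quickly to contribute at this temperature. The instrument records the derivative of absorption, so one integration recovers the absorption and a second gives its area, A. For matched tubes and settings, A = kC, where C is spin concentration. Copper(II) also has spin ½ and shares k, apart from a small g-value correction. Hence:

C(nitrosyl) = C(Cu) × A(sample)/A(Cu).

Occupancy is C(nitrosyl) divided by 60 µM.

This would understate the attainable occupancy if the complex shed NO after the reductant ran out, or were frozen while still forming, as can happen with active-site variants. Those cases call for excess NO donor and a long incubation. Here the actual mixture reaches its final spectrum in seconds and holds it. The two-minute sample is therefore suitable, and the students should report the ordinary spin count.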